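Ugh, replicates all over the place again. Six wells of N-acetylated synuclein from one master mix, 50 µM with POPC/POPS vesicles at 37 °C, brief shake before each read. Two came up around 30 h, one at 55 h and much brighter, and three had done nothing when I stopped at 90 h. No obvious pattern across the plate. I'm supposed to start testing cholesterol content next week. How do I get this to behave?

This looks like rare, random nucleation. Acetylated synuclein nucleates slowly on POPC/POPS, so chance events at the plastic or air interface decide which wells start. The bright well may be a different polymorph.

I'd seed it, using one pilot plate this week:

- Try 0, 0.1, 1 and 5% sonicated fibrils by monomer equivalents, with and without vesicles. Take the lowest dose giving tight replicates and aliquot that seed batch for the whole series.
- Cross that with lipid-to-protein ratios of about 2, 10 and 50, since excess lipid can inhibit by depleting free monomer.
- Use freshly gel-filtered monomer, fresh extruded vesicles and a sealed nonbinding plate. Drop the shake and avoid bubbles.

If even 5% seed gives scatter, check seed dispersion and monomer quality. If you still have the old plate, seed the flat wells. A prompt rise would confirm they were waiting to nucleate.

Seeding mostly reports on growth. If your question is how cholesterol affects nucleation, try more POPS, or use DMPS at 30 °C in low-salt phosphate at pH 6.5, although cholesterol will also change its phase behaviour. Otherwise, run at least 12 wells per condition for a week and compare the fraction started over time, counting the flat wells too. As you add cholesterol, replace POPC so the POPS fraction stays constant.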